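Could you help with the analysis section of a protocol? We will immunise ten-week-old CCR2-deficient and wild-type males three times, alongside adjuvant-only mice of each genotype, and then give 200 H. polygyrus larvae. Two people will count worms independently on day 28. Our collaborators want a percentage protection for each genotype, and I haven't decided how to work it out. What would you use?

Before choosing a formula, consider where its denominator comes from. A ratio to untreated controls relies on the least protected animals lasting to the end. Give those animals a defect in handling damage, and an ordinary challenge may remove them altogether.

For you, that means the adjuvant-only knockouts. They can die with bleeding into the intestine on days 7–9, as larvae emerge from the wall, even though their vaccinated counterparts survive and clear the parasite. The evidence is limited, and poor healing is only a possible cause. You could have no denominator, or one from a few lightly infected survivors that understates protection.

Calculate protection as 1 − (vaccinated mean / control mean), and specify now that you will use the wild-type adjuvant mean, clearly labelled, if the knockout controls are lost. Rest your conclusion on a direct comparison of the two vaccinated groups. Write in a small pilot of unvaccinated knockouts, humane endpoints and close observation on days 6–10. If the pilot shows mortality, move the knockout controls and matched comparators to days 5–6 for larval counts. Finally, give the results table a survival column, and enter any lost group's burden as "unavailable", never as zero.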